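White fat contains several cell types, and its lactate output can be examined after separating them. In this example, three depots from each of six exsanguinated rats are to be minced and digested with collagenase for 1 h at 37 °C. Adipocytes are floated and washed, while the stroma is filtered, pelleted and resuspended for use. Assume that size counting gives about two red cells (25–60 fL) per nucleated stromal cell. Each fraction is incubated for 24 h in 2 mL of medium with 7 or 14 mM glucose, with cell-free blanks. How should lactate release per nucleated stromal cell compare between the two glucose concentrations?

I first ask what the assay sees, which is all the lactate in the medium, whichever cell made it. The blanks remove lactate already present, but they cannot remove the contribution of red cells, which are entirely glycolytic and pellet with the stroma.

So what would I see if the nucleated cells made none? Red cells produce roughly a few millimoles of lactate per litre of cells per hour. Two cells of 25–60 fL total 50–120 fL, giving roughly 0.1–0.6 fmol per hour for each nucleated cell counted. Nucleated stromal cells in culture plausibly release tens of femtomoles per hour or more. Red cells should therefore supply a few percent at most, and I would need tens to hundreds per nucleated cell for them to dominate. Their glycolysis is also saturated at both glucose concentrations, so they would not create a difference.

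Next I wonder whether the lower glucose could run out. Two millilitres at 7 mM holds 14 μmol. Even a million cells releasing a rough 100 fmol of lactate per hour would make 2.4 μmol in a day, using about 1.2 μmol of glucose to do so. Depletion would need several million very active cells per well, and measuring the final glucose would reveal it.

That leaves the cells' own response. Stromal cells take up glucose mainly through transporters such as GLUT1, with a Km of a few millimolar, and hexokinase saturates well below that. At 7 mM, flux is already set largely by the cells' enzymes and demand, so doubling the supply adds little.

I expect lactate release per nucleated stromal cell to be about the same at 7 and 14 mM, perhaps slightly higher at 14 mM but far from doubled. I would compare blank-corrected values within each rat and depot, and attribute the lactate mainly to the nucleated cells.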